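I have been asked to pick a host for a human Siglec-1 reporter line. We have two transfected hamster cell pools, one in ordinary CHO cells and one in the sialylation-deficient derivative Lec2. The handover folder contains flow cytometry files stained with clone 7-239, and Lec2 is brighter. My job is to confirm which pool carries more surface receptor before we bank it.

These hosts differ in sialic acid, so I cannot rank them with that stain. Neighboring sialic acids can occupy Siglec-1 and hinder 7-239 even though it binds at nanomolar concentrations. Ordinary CHO might carry just as much receptor with less of it accessible.

I need 7D2 for the ranking. It blocks ligand binding too, yet responds only slightly to desialylation.

That distinction rests on limited work in a mouse line, so I will test it here. I will split each pool between neuraminidase and buffer, use MAL-II lectin to follow sialic acid loss, and titrate each antibody separately on every group. For each clone, I will calculate R as treated over buffer-only median fluorescence, both background-subtracted.

If R(7-239)/R(7D2) repeatedly exceeds one while 7D2 holds steady, masking is distorting the original comparison. I would expect that mainly in ordinary CHO, along with increased GM3 liposome binding that Siglec-1 blockade prevents. Should 7D2 also shift substantially, I will choose the host by surface biotinylation and immunoblotting instead.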